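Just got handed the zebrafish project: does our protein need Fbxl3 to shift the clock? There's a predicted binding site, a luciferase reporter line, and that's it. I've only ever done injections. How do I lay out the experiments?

Test whether your protein still shifts the clock without Fbxl3, starting with the shift itself. Inject reporter embryos with a Tol2 expression construct, since mRNA fades too early. Entrain for three to four light-dark cycles, then record about 24 larvae per group individually in luciferin, in constant darkness. Check your approvals beyond day five.

Next, compare control, your protein, Fbxl3 knockout and both across three clutches. Inject Cas9 with three guides per gene, covering any paralogues, and confirm editing.

Losing the period or phase shift supports dependence, provided the knockouts still cycle. A surviving shift could reflect residual Fbxl3, so confirm in stable knockouts, with and without Fbxl3 added back. Then test the predicted site by co-immunoprecipitation and an equally expressed site mutant. An inactive mutant only implicates the site, which other partners might share. Evidence on such sharing is mixed, so check whether wild type still outperforms the mutant in knockouts.

Practise recording uninjected larvae first, as that's your main new skill.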